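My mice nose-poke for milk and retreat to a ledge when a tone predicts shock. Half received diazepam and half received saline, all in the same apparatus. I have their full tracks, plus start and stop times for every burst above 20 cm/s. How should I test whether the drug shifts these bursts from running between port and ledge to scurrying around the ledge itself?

Most people would first tabulate the zones between each start and stop time. But mice set off and arrive below your cutoff, so a complete crossing can read as ledge-only. If diazepam slows them, even less of the same route will qualify.

Add 1 s of track before and after every burst, then relabel it as port, ledge, both or neither. Compare treatments under both labelings and report both, using the longer paths to judge where mice went. One second may not suit your mice, so watch some clips and try half and double that margin.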